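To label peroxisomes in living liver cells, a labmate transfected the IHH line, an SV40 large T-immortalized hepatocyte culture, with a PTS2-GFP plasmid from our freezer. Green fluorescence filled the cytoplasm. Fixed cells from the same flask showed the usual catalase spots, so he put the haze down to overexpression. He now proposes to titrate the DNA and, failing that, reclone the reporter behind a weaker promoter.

The reporter is probably telling the truth. IHH cells have no detectable PEX7, the receptor for PTS2 cargo, so lowering expression will not produce spots. Catalase travels by the separate PTS1 route and cannot vouch for this one.

Before recloning, he should put the same plasmid into HepG2 and stain both lines for endogenous thiolase. Puncta in HepG2, with diffuse reporter and thiolase in IHH, place the fault in the cells. He can then co-transfect the reporter with either PEX7 or its co-receptor PEX5L and image three days later. Only PEX7 should restore puncta. This is worth confirming because knowledge of the defect rests on one stock.

If he only wants to see peroxisomes, a PTS1 reporter will work in IHH. PTS2 imaging belongs in HepG2 or control skin fibroblasts, as does phytanic acid α-oxidation, which is also impaired in IHH. The line is short of plasmalogens too. For those he should use the fibroblasts, trusting HepG2 only after measuring it against them, since it can run very low.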